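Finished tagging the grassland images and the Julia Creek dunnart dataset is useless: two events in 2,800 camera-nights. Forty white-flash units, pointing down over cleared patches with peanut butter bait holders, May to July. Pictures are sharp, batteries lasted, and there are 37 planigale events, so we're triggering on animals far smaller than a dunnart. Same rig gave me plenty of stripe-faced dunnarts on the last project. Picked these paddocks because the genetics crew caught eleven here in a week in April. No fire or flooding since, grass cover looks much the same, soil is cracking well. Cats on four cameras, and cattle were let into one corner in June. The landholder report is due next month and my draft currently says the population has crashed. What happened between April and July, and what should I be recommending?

Quite possibly nothing happened, so take the crash out of your draft. Rigs like yours can detect Julia Creek dunnarts roughly a tenth as often per night as box traps, making two events plausible with no decline. Planigales and stripe-faced dunnarts show the cameras work, but not that this species approaches them. The gap may not hold everywhere, so check it in your paddocks.

The possibilities, likeliest first, are:

1. They are present but missed, perhaps through avoidance of the flash or cleared patches, or reduced cold-weather activity. Live captures beside blank cameras would confirm they are being missed.
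2. April caught a seasonal peak of dispersing young that then moved on or died. Ask the genetics crew for ages and weights.
3. There was a real decline, with cats the main suspect. Cattle in one corner from June wouldn't explain scarcity everywhere.

Before reporting, repeat the April trapping for a week with the same sites, traps, bait and effort, adding bedding. Remove camera bait so it doesn't compete, then rerun the cameras afterwards. Similar catches would point to detection, while a poor catch would need repeating next April, since even occupied sites have blank weeks.

If you can't trap in time, write "Presence confirmed. These cameras can largely miss this species, so abundance and trend could not be assessed." Recommend monitoring by Elliott trapping and, as precautions, cat control and light or no grazing around the capture sites.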